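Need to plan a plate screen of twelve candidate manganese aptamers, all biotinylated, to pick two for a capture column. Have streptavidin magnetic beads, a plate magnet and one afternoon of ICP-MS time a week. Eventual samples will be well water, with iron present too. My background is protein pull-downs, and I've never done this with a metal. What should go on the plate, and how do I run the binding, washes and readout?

I'd run it like a pull-down, measuring both unbound and eluted manganese. First test the beads alone in your eluent, since their iron oxide cores can leach iron and manganese.

1. Plate the twelve candidates, a scrambled strand (poly-T if they are guanine-rich, since scrambles may still fold), beads alone and a no-bead control in triplicate, with and without manganese (90 wells).
2. Start with 20 mM HEPES, 100 mM NaCl, pH 7, or the selection buffer if known. Avoid phosphate and remove any EDTA. DNA can hold divalent metals regardless of sequence in sodium buffers, so first compare this with 5 mM MgCl₂ alone, pH 6, for binding and washing, using a few candidates and the control. Magnesium can suppress that background with lead aptamers but might displace specifically bound manganese too, so keep whichever best separates candidates from control.
3. Heat the aptamers to 90 °C for five minutes and cool. Couple about 100 pmol per well for 30 minutes, with enough beads for their rated capacity, then wash three times.
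4. Mix with 200 µL of 0.5 µM Mn(II) for 30 minutes and save the supernatant.
5. Wash twice, quickly, since weak complexes dissociate, and keep the washes.
6. Elute with 100 µL of 5 mM EDTA, pH 8, for ten minutes. Repeat the magnet step to remove stray beads.
7. Dilute to 2 mL in 2% nitric acid and read manganese-55 in helium mode with an internal standard.

Rank by binding above the control strand. If it binds as strongly as the candidates, revisit the medium and washes. If hardly anything binds, try tenfold more manganese.

The following week, challenge the best four with calcium, magnesium and fresh Fe(II) at well water levels, and pick the two that retain most manganese above the control. If bead blanks are high, switch to streptavidin agarose in a filter plate.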